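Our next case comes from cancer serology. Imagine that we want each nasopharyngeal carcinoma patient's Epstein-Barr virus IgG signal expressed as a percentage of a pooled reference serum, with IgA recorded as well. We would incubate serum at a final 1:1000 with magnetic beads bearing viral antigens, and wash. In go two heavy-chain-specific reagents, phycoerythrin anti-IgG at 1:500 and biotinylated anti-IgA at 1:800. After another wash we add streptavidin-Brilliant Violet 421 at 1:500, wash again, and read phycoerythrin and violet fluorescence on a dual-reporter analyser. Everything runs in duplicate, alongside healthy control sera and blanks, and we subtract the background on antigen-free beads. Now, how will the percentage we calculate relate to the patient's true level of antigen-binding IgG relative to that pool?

Let's build up one bead and ask what each addition does. The surface carries antigen but can also adsorb antibody nonspecifically, which our antigen-free beads estimate. Serum then supplies IgG and IgA, and these patients often have plenty of antiviral IgA that could compete for antigen. To lower IgG appreciably, it would have to occupy a sizeable share of the sites. At 1:1000, with IgG usually the dominant class, we expect a small effect.

Now we add the detectors. Could anti-IgA obstruct anti-IgG? They recognise different heavy chains, so they do not compete for the same epitope, and the wash has removed the free serum antibody that could consume them. Phycoerythrin is bulky, but steric interference needs closely packed complexes, which we would mainly expect near saturation. Biotin only provides the docking site for streptavidin, which arrives after anti-IgG has bound. The extra incubation and wash may remove a little antibody, but the pool gets the same treatment.

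Could the violet dye alter the phycoerythrin reading? Brilliant Violet polymers can stick to one another, but we have only one. It is excited near 405 nm and emits mainly near 421 nm, whereas phycoerythrin is read near 575 nm under green excitation. Any energy transfer would run from violet to phycoerythrin and require violet excitation, so it should add very little to the green-excited reading. To shift our percentage by a tenth, the interference would have to differ between patient and pool by about a tenth of the IgG signal, which is implausible here. Bead autofluorescence comes out with the background.

So we expect 100 times the patient's net phycoerythrin signal divided by the pool's to track relative antigen-binding IgG well, without meaningful distortion from measuring IgA. That holds within the assay's linear range, and any serum reading near the plateau needs further dilution.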